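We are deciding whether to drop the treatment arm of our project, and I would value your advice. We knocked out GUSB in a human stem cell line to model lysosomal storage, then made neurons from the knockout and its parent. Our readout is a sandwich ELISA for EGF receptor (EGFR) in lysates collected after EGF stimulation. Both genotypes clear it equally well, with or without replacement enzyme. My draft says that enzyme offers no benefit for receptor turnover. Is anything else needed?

Keep the treatment arm, because your readout gave the enzyme nothing to repair. Neurons lacking β-glucuronidase can process EGFR normally while failing to degrade CAR, the coxsackievirus and adenovirus receptor, and enzyme can reverse that failure. CAR uptake depends on lipid rafts, so EGFR cannot vouch for it.

Add a validated total-CAR ELISA and run both assays on parental, knockout and treated knockout neurons. Avoid substituting progenitors, which may degrade both normally. Stimulate the CAR wells with recombinant canine adenovirus type 2 fiber knob, starting at 200 ng/mL for 15 minutes at 4°C. Move them to ligand-free medium at 37°C and lyse at 0, 30 and 120 minutes, extending the chase if parental neurons show little loss. Divide receptor concentration by total protein, then express it as a percentage of time zero.

Rescue would appear as CAR persisting in the knockout and declining after treatment. The pattern is not established across models, so your matched lines make a useful check. Until then, write only that EGFR degradation is preserved.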